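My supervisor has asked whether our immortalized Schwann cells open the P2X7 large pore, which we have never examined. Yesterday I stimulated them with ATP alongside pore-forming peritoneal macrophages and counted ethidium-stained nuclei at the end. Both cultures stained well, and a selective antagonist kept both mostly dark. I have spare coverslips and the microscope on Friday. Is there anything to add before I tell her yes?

Spend Friday testing TO-PRO-3 beside ethidium. The antagonist implicates P2X7, but cells can admit a small dye like ethidium while shutting out this larger one.

Give both cultures each dye on separate coverslips, with vehicle, ATP, or ATP plus antagonist. Capture frames every few seconds for at least 20 minutes and compare when uptake starts, because similar totals can mask a lag.

Say yes if both dyes enter and blockade reduces both. If only the macrophages admit TO-PRO-3, tell her the Schwann cells are ethidium-permeable, with no large pore detected under these conditions.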